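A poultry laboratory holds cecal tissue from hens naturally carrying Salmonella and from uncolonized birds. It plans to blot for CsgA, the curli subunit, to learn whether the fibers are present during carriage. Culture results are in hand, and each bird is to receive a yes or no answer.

Only released subunits migrate, so band signal reflects curli present multiplied by the fraction released. After one formic acid treatment, that fraction can approach zero in tissue, leaving curli in the well. An absent band is therefore ambiguous. Raise the fraction by giving the SDS-insoluble pellet three cycles of 90% formic acid, freezing (−80°C, 1 hour) and lyophilization (24 hours). Observe the remainder by blotting the wells. Since hens are untested, compare zero, one and three cycles, checking that signal absent from uncolonized birds moves from well to monomer and dimer.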